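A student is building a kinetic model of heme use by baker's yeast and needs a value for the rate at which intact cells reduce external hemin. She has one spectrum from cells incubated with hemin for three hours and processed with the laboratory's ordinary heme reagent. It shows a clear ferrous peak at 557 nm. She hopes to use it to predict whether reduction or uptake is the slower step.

**1. What must she find out before that spectrum enters her model?**

She must learn how much pyridine touched the cells. Ordinary heme reagent often contains 40%, which inflates the ferrous peak as time passes, probably because injured membranes release reductants. Reduction would then look too fast, and she might wrongly name uptake as the bottleneck. The error has no known general size, so such a sample must be replaced. Pyridine at 10–20% gives fairly steady readings despite the alkali.

**2. How should she prepare new samples?**

She should work without oxygen or ferricyanide, using freshly made, deoxygenated reagents. For each of several times spread over hours, she incubates 5–10 OD600 units of washed yeast with 5 µM hemin in 500 µL phosphate-buffered saline (PBS), spins, and removes the buffer.

The decisive step is resuspension in **600 µL of 10% pyridine in 0.2 M NaOH for only 1–2 minutes**, followed directly by a top-speed spin. More pyridine comes only after separation: 500 µL of supernatant, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH together make 20%.

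She seals 900 µL in a cuvette before leaving the chamber and takes four scans from 500 to 600 nm within 15 minutes. Last, she adds 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescans.

**3. Which number should she use, and how can she check it?**

From blanked, baseline-corrected spectra, she calculates 100 × A557 before dithionite / A557 after, then fits the slope against incubation time. A lone endpoint includes a starting signal that can approach a fifth of the total.

Her repeat scans should overlap, since gains suggest leakage and losses suggest oxygen. Doubling the cells should double the rate, and a tube without cells should give no ferrous peak. Even then, very fast reduction during extraction remains possible, and the result says nothing about heme inside the cells.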